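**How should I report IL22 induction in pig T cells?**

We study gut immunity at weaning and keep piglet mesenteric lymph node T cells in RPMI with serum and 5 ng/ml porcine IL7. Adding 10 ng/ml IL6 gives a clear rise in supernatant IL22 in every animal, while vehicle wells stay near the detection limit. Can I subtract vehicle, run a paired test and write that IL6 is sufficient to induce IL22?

**Best answer**

The IL7 in your medium stands out, because it means every IL6 well received two cytokines. IL7 can induce almost no IL22 alone yet strengthen the response to IL6. That extra output appears only when both are present, so subtracting vehicle cannot remove it. The evidence is limited to one mouse lymphoma line, and you will need to check whether pig cells behave similarly.

1. Wash the cells thoroughly. Use IL7-free medium to resuspend them and to dilute all stimuli.
2. Plate IL6 at 0, 1, 10 and 50 ng/ml, each with no IL7 and with your usual 5 ng/ml. The lower doses matter because saturation can conceal synergy.
3. Add a positive control to both arms, such as IL23 if it works in your cells. Quadruplicates take 40 wells. If cells run short, sacrifice an extra dose and keep the IL7-free arm.
4. Measure IL22 and count viable cells in every well. Harvesting at 24 hours limits deprivation, but an early negative does not exclude enhancement at 48 hours.
5. From the means at each dose, calculate A = IL6 alone − vehicle and B = both cytokines − IL7 alone. A addresses your sufficiency claim. If B − A is consistently positive across piglets, the response is more than additive.
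6. Repeat the calculation per viable cell, and confirm that the IL7-free arm responds to the positive control. Cells failing without IL7 can imitate synergy.

If that arm deteriorates, shorten the assay or use the lowest IL7 dose that preserves viability, and describe the response as conditional on IL7. Give any TNFα or IL1β supplements the same treatment, and remember that washing may not undo earlier priming.

For now, your data support saying that IL6 induces IL22 in the presence of IL7.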